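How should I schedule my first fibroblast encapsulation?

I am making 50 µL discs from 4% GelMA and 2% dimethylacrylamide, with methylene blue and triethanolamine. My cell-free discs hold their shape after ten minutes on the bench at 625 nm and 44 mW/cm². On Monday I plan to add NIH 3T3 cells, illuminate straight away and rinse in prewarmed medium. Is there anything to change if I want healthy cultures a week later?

Yes, cure and rinse at about 4 °C. A disc that holds its shape can still contain most of its dimethylacrylamide (DMA) as free monomer, which is far more toxic to warm cells. However quickly you work, a prewarmed rinse heats them before it has diffused out.

Refrigerate the lamp, moulds and medium. Dissolve the GelMA warm, cool the ink until it is just pipettable, add freshly harvested cells and cast promptly. After curing cold, give each disc one or two ten-minute washes in 3 mL of medium at 4 °C. Change the medium again before incubating.

Cold slows curing and also sets gelatine physically, so confirm that a blank disc survives an hour at 37 °C. Chilling beforehand stiffens some GelMA recipes, so fix its duration and measure stiffness in both cold-cured and bench-cured discs.

Stain both groups on days 0, 1 and 7, because death can be delayed. A moderate dip on day one may recover. The comparison is worthwhile because evidence is limited to one fibroblast line and chemistry, with cold washing untested on its own.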